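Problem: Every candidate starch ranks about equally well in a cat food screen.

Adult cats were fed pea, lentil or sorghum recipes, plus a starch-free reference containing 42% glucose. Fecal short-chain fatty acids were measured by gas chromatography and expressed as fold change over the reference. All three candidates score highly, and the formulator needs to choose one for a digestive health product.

Likely cause: The reference may be making the cats ill. In dogs, this much sugar can cause diarrhea, probably osmotic, with depressed fatty acids. That would inflate every fold change.

Fix: Review stool scores, fecal dry matter, intake and weight by diet first. If the reference caused diarrhea, report that, abandon the fold changes and compare the tolerated recipes directly. They may barely differ. Correcting for fecal water cannot repair a sick reference.

Findings in dogs are mixed and may not transfer to cats, so let your own stool records decide.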